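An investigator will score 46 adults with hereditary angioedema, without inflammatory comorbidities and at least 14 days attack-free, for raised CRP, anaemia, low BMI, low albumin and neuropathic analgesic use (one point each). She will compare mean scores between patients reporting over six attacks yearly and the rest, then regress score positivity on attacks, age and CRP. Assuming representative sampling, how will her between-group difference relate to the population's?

Let's put the two analyses side by side, because CRP appears twice and that raises the possibility of circularity. In the first, we add up five items and compare the totals between groups defined by attack frequency. CRP contributes to the score but plays no part in assigning the groups, so nothing in the arithmetic forces a difference. If patients with frequent attacks more often have raised CRP, that is a real part of the population's score difference too.

In the regression, we have CRP predicting an outcome partly built from CRP. Its coefficient is therefore partly guaranteed, and adjusting for it changes what the attack coefficient means. We would drop CRP from either the predictors or the score for that model, but none of this feeds back into the group means.

We might also wonder about requiring 14 attack-free days, which limits carry-over from recent attacks but excludes people who never get such a break. Someone with seven or twelve attacks a year will have plenty of eligible intervals, so this mainly limits extension to patients with near-weekly attacks.

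With representative sampling, then, her difference in mean scores is an unbiased estimate of the difference in the eligible population, and chance could put it on either side. If we assume similar group sizes and a standard deviation near one point, its standard error is roughly 0.3 points. It will be fairly imprecise, but CRP's double role will not inflate it.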